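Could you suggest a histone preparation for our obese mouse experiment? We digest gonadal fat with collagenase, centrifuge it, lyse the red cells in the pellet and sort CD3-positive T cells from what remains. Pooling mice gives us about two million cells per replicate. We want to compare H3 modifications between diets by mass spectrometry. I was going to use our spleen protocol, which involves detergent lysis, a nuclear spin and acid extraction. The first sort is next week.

Isolate the nuclei just as you do for spleen. That step becomes a liability when the starting cells are mature, oil-filled adipocytes, which give poor yields that way and are better disrupted whole in 0.33 M sulfuric acid. Your adipocytes float away at the first centrifugation. What you sort are ordinary lymphocytes, so their origin in fat calls for no change.

1. Wash the sorted cells in cold PBS to remove serum protein.
2. Lyse them on ice for 10 minutes in your usual detergent buffer, including protease and deacetylase inhibitors.
3. Collect nuclei at 1,000 × g for 5 minutes and wash once without detergent. Use low-binding tubes and aspirate carefully, because the pellet will be tiny.
4. Suspend it in 100 µL of 0.2 M sulfuric acid and mix for 2 hours in the cold room.
5. Remove debris at 16,000 × g for 10 minutes, bring the supernatant to 25% trichloroacetic acid, and leave it on ice overnight.
6. Pellet the precipitate, rinse with chilled acetone and air-dry.

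Rehearse on two million splenocytes to get used to the scale.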